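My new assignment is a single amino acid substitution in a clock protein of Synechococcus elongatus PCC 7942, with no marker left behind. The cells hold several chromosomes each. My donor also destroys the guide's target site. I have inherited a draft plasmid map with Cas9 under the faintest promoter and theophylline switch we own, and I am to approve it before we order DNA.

I cannot approve this merely for being faint. Cas9 must stay quiet during selection, yet clear every unedited chromosome afterwards. In Synechocystis, PconII reportedly underdelivers and weak riboswitch C still leaks. I will start from what works there: strong Ptrc with its 5′ UTR and constant region, followed by tight riboswitch B. Since my host differs, I will compare both designs on uninduced transformant numbers and on fraction surviving induction times fraction edited. For curing I will try PnrsB driving LVA-tagged MazF, checking whether I must supply its nickel regulators.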